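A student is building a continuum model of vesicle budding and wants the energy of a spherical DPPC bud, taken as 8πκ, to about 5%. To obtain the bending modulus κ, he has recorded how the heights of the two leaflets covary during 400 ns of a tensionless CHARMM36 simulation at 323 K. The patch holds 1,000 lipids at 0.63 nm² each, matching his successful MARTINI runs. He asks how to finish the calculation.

The telling detail is that the patch size came from a different force field.

**1. Why might that size fail now?**

Leaflets stop moving together around a wavevector qd, which falls from about 1.1 nm⁻¹ in MARTINI DPPC to 0.82 in CHARMM36. The usable range, q < 0.9qd, now ends at 0.74 nm⁻¹.

**2. Would extending his trajectory rescue the bud energy?**

No, because width alone sets the available wavevectors. His box has L = √(1,000 × 0.63/2) ≈ 17.7 nm. Taking integer pairs in q = (2π/L)√(i² + j²) yields only 0.35, 0.50 and 0.71 nm⁻¹ within range. He needs more than three magnitudes to fit and check three parameters.

**3. What should he do instead?**

He should simulate 1,800 or more lipids for substantially longer, since even 700 ns is likely to leave errors above 5%. From the leaflets' Fourier height amplitudes, he computes C = Re⟨h₊h₋*⟩ and fits L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], adjusting κ, the tilt modulus κθ and qd together. He then rechecks the range using the fitted qd. Any percentage error in κ passes directly into the bud energy.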